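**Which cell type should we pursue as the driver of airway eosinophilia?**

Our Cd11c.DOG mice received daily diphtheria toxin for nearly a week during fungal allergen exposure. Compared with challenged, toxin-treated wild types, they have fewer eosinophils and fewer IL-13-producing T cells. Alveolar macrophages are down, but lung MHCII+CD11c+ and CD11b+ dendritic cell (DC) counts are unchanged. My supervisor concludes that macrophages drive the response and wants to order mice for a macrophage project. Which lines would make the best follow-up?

**Best answer**

Hold the order, because those counts have not ruled out DCs. When CD11c-directed depletion is repeated in an inflamed lung, CD64+ inflammatory DCs can expand beyond control numbers and fill the gap left by conventional DCs in both gates. Your mice may have lost the very DCs that sustain the allergy.

Establish what was removed, then choose the lines.

1. Reanalyse or repeat the staining with XCR1, CD11b, Mgl2, CD64 and CD26. Use a combination of markers to exclude macrophages, since excluding on CD64 alone also removes inflammatory DCs.
2. Count XCR1+ cDC1s. Within CD11b+ DCs, distinguish CD26-low CD64+ inflammatory cells from CD26-high cDC2s, then count Mgl2+ cDC2s. Draw the gates on allergic controls, where weak Mgl2 staining on inflammatory cells is visible. Your decision depends mostly on this step.
3. Graph absolute counts and percentages alongside the parent gates. Express each loss as 1 − (mean Cd11c.DOG count / mean control count), keeping your present controls.
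4. Sum the changes in mutually exclusive subsets, leftovers included. They must equal the parent's change, and will show whether a gain has covered a loss.
5. Verify that cDC1s and plasmacytoid DCs dropped along with the alveolar macrophages. Interstitial macrophages may be spared.

If conventional DCs fell, your phenotype accompanies both altered DC composition and macrophage loss, and this strain cannot tell you which is responsible. Mgl2-DTR mice would test Mgl2+ cells, Batf3-deficient mice would test cDC1s, and Bdca2-DTR mice would test plasmacytoid DCs.

Collect draining lymph nodes in those experiments too, because untargeted lung subsets can shrink simply as inflammation eases. If you examine type 17 responses in Cd11c.DOG mice, measure T cell IL-17, as toxin itself causes neutrophilia in that strain.

The evidence for complete masking comes from a narrow set of conditions, so confirm it with step 4 before relying on it.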